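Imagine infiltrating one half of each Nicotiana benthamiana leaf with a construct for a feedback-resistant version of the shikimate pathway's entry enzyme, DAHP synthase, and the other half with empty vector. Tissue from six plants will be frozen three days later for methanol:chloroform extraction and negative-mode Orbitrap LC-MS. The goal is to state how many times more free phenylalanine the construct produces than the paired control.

**1. Why is an ordinary water partition a poor basis for this fold change?**

The construct is of a kind that raises arogenate roughly a hundredfold in this plant. Arogenate tolerates acid and heat badly, and without buffer about half ends up as phenylalanine (Phe). Pairing does not cancel the error, because it depends on the ratio of arogenate to Phe in each half of the leaf. Overestimates reach sixfold in arogenate-rich Arabidopsis, although that figure cannot be assumed for N. benthamiana.

**2. How should the samples be prepared and read?**

Hold everything on ice and centrifuge at 4 °C. Soak 30–40 mg of frozen powder for an hour in 400 µL of 2:1 methanol:chloroform with 25 µM norvaline, and spin it down. Combine 175 µL of the liquid with 75 µL of chloroform and 135 µL of 1% 2-amino-2-methyl-1-propanol, pH 10. Vortex, spin, and freeze-dry 250 µL of the upper layer. Redissolve this in 100 µL of 80% methanol with 1 mM NaOH. With both alkaline steps, only 1–5% of the arogenate converts.

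Run a PEEK-lined zwitterionic HILIC column with an acetonitrile/water gradient containing 5 mM ammonium acetate and 0.2% acetic acid, adding 5 µM medronic acid to the aqueous solvent. Two peaks are expected at m/z 164.071, because arogenate turns into Phe ions after the column. Their fragments look alike, so use a Phe standard's retention time to choose, and leave the later peak out of the Phe total. Normalise to norvaline and weight.

**3. How can you tell whether the preparation matters in these leaves?**

Recovering added Phe will not show it. Instead, divide extracts from both leaf halves, and process the second portion with water in place of buffer and without NaOH. If resolved Phe matches, the bias is small here and either set gives the fold change. If the water portion has more Phe while tyrosine and tryptophan match, report the alkaline fold change and revisit any earlier unbuffered figures.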